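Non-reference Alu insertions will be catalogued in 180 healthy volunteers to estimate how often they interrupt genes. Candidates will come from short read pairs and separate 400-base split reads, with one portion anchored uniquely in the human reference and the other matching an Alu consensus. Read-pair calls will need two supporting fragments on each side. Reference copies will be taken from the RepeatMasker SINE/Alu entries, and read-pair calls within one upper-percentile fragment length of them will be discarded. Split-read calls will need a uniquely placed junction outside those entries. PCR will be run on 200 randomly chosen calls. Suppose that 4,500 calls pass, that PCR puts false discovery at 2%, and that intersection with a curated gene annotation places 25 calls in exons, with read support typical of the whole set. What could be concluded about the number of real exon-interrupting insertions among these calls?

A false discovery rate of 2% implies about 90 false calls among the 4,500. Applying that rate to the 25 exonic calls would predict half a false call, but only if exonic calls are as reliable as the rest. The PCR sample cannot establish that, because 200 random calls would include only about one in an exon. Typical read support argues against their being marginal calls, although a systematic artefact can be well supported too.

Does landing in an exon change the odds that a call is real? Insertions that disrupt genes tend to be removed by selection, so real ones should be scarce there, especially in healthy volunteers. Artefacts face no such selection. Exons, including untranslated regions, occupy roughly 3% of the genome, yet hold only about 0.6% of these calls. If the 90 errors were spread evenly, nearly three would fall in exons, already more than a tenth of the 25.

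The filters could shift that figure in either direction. They remove calls around annotated Alus, but leave any related sequence that carries another name. Alu was derived from 7SL RNA and still shares much of its sequence, yet the 7SL genes and their many pseudogenes are classed as srpRNA. A read crossing the edge of one could anchor uniquely, match the Alu consensus and pass as a new insertion. Its support would look typical because the DNA is really there. Wherever such a locus overlaps an annotated exon, it could produce a false gene interruption, and a class this small could easily be absent from 200 random PCRs.

I would conclude that the exonic count may be substantially inflated, by an amount these figures cannot supply. The first step is to discard both read-pair and split-read calls within 200 bp of a 7SLRNA annotation, noting how many of the 25 disappear. The distance was found experimentally and has had little testing, so I would look for a remaining excess just beyond it. Each surviving exonic call then needs its own PCR and junction sequence before I describe it as a real insertion.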